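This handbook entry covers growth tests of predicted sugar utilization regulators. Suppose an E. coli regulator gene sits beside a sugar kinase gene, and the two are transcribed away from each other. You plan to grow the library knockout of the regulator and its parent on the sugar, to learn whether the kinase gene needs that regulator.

1. Before inoculating, align the knockout primers' homology arms to the parent genome, because the deletion may also remove the kinase's promoter and first codons.
2. Inspect both strands of the replaced interval, since the kinase reads the opposite way. Damage to it could slow growth without any regulation, in every replicate.
3. If neighboring genes and control regions are intact, proceed, including an unrelated knockout to control for the cassette.
4. If the kinase or its control region is hit, report a combined disruption. Test regulation with a narrower, junction-sequenced deletion that spares the intergenic DNA.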